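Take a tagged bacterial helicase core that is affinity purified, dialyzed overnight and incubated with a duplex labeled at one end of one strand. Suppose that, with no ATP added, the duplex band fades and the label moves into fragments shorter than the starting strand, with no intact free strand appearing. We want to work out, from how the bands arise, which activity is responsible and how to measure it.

Begin with what can happen to a labeled molecule. It can stay paired, separate from its partner or be cut. A native gel distinguishes duplex from free strand, while a denaturing gel reports the length of the labeled strand.

Separation breaks base pairs and leaves the backbone whole. A strand of length L therefore still has length L, whether a fueled motor or passive melting releases it. Only cleavage gives a length below L.

When intact strands appear without added ATP, interpretation needs care. The thioredoxin-tagged core of Wildcat Gp80 can produce that result in vitro after overnight dialysis and then require ATP after further dialysis, probably owing to co-purified nucleotide. Intact strands would thus call for more dialysis and a retest.

Here, however, the products are shorter than L, and there is no intact released strand to explain. No form of unwinding can shorten DNA, so the ordinary reading, nuclease activity, is the right one. The procedure follows from this.

1. Incubate the substrate with the protein and, separately, with buffer alone. This distinguishes activity in the preparation from degradation by the reagents.

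2. Stop samples at several times with EDTA and formamide, heat them, and run a denaturing gel beside untreated strand and size markers.

3. Measure the full-length signal F and the total shorter signal S in each lane. Each molecule carries one label, so the cleaved fraction is S/(F + S), provided that the fragments stay on the gel.

4. Subtract the buffer-only fraction and plot the result against time. The early slope multiplied by the starting substrate concentration gives the cleavage rate.

5. Because the nuclease could be a contaminant or the core itself, fractionate the preparation by gel filtration or ion exchange and assay across the protein peak. Activity that separates from the core is contaminating, while activity that tracks it may be intrinsic.

Record the loss of duplex as cleavage, and go on to trace the nuclease.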